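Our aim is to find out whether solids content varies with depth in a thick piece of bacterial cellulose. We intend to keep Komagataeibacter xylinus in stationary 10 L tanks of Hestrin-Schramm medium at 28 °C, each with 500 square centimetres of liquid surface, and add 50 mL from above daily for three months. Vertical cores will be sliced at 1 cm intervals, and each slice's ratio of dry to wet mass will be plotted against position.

A depth profile presumes one continuous piece, which these tanks would not supply as described. The feed amounts to 1 mm per day, and even that sends an unsupported pellicle below the surface. The cores would sample a succession of loose sheets and the liquid between them.

Each tank will therefore have stainless steel mesh secured at the meniscus from inoculation until harvest. This holds up the first pellicle, so that feeding yields a single slab. We specify 1 mm openings because they allow ingrowth, which 0.18 mm openings don't, and because 2 mm openings would lose more of the material we need to sample.

The 50 mL feeds will start when a pellicle has formed in the mesh. We expect roughly 8 cm of cellulose after three months and will reserve 11 cm above the starting level.

After peeling and coring each slab, we will model solids fraction against distance from the mesh face, grouping slices by core and tank.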